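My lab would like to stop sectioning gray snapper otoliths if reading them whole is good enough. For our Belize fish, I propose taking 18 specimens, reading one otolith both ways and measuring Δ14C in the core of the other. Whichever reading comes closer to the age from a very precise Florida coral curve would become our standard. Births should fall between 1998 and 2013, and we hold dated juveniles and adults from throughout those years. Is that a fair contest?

It is fair only if your snapper record the same Δ14C as the coral, and the curve's precision cannot tell you that. Florida coral runs above north Caribbean red hind, by about two years' worth of decline in the 1990s. If regional seawater is responsible, as seems likely, Belize may have a gap of its own. A high reference gives late birth dates and would reward whichever reading misses zones.

Analyse 8 to 10 age-0 otoliths and adult edges formed between 1998 and 2013, placing each at the midpoint of its growth. Check where the juveniles live, because edges from reef adults may not represent an estuarine nursery.

Take each value minus the coral's value for that date. The mean difference divided by the absolute coral slope is your approximate age error, with negative values meaning too young. Convert the confidence limits the same way and look for drift across years.

Let Florida judge the two readings if the error is steady and within about a year. If it isn't, try a Belize known-age curve, and keep sectioning meanwhile.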